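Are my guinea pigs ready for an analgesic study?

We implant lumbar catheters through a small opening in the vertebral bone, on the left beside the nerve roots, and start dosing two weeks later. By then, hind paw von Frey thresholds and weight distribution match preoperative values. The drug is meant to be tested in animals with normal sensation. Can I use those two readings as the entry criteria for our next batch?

Accepted answer: I would first test their reactions to stronger forces. An animal can begin withdrawing at the usual force yet respond excessively to a painful one. Rats can show this two weeks after spinal nerve exposure with bone removal, even while bearing weight evenly. Reports conflict, and extending them to guinea pigs is an extrapolation, so verify it in your animals.

Run unoperated, age-matched animals on the same schedule, testing both hind paws before implantation and before dosing. Apply ascending filaments five times each, continuing well beyond withdrawal. Pilot the range for your species and note passive lifting. Rate no reaction as 0, slight contraction as 1, withdrawal as 2, moving away as 3, and licking or biting as 4.

Plot mean rating against force. Take the area under the curve that lies above 1.2, from the preoperative 1.2 crossing to your strongest filament, using identical limits both times. Compare the left paw's change in area between groups. Unless the confidence interval excludes a meaningful excess, judged from retest variation in unoperated animals, do not assume normal sensation. Consider retesting at four weeks.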